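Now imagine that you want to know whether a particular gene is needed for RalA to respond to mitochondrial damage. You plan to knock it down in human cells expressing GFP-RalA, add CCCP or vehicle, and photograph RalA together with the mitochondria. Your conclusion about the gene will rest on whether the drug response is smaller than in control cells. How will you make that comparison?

First find where RalA sits, using images and line profiles through both channels in every condition. Peaks that coincide call for overlap, and peaks side by side call for proximity. With CCCP, tagged RalA gathers beside mitochondria in human cells, and bench experience is that overlap misses it. If your score cannot see the response, it cannot see the knockdown remove it, and you could dismiss a required gene. So expect an offset, score all four groups by proximity, and compare the rise over vehicle between knockdown and control cells.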